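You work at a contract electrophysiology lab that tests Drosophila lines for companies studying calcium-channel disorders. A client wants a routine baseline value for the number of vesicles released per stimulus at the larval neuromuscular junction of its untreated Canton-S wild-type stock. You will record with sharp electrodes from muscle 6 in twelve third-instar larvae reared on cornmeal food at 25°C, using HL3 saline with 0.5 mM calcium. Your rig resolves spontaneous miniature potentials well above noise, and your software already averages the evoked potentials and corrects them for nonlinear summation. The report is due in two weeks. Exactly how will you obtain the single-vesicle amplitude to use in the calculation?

The divisor has to represent one vesicle's effect on the same fibre that produced the evoked response. Spontaneous miniatures are the obvious measure, provided nothing in this preparation makes them unrepresentative. The stock is untreated wild type on ordinary food, so there is no drug or mutation to suggest that spontaneous and evoked vesicles are filled differently. The client's interest in calcium channels does not change that.

HL3 brings high magnesium, which together with 0.5 mM calcium keeps release modest. This chiefly affects how many vesicles fuse, so the value belongs to that saline, but it does not invalidate the miniature as a unit. Tetrodotoxin is unnecessary with the nerves cut, and would abolish the evoked response. The sharp electrode adds a leak that reduces voltage signals, but both measurements share it when taken during one stable impalement. Pooling miniatures across larvae would throw away that cancellation.

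Muscle 6 receives two excitatory inputs with somewhat different quantal sizes, so the result is a composite. That is the conventional meaning of quantal content at this junction, and it suits a routine baseline. Electrical coupling to neighbouring fibres can contribute small, slow events, which ordinary event detection by rise time handles. Losing small miniatures in noise would inflate the mean, but this rig resolves them well. Coincident events should be rare at a few per second, and potentials of about a millivolt need no meaningful summation correction. Failure or variance analysis would add assumptions without improving the deliverable.

I will record about 100 spontaneous miniatures from each muscle 6, during the same impalement as its evoked responses, and use their mean amplitude. Each fibre's corrected mean evoked potential will be divided by its own miniature mean, and the results averaged across the twelve larvae. I am confident the standard method is right here.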